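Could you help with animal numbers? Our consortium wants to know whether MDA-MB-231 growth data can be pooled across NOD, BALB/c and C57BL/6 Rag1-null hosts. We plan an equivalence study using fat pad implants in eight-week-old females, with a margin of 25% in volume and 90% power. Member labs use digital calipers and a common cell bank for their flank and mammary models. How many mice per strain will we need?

Before counting mice, look at how far the conclusion has to stretch. You would establish sameness under one condition and apply it under two. When the surroundings govern how strongly a host difference is expressed, replication narrows the estimate for the surroundings tested and tells you nothing about the rest.

Your tested condition is the fat pad, where these strains can grow this line about equally. In the flank, expect NOD tumors to be largest and C57BL/6 smallest, though the size of that gap is uncertain. A well-powered study could thus license pooling flank data that really differ. Moving everything to the flank wouldn't cover you either, because some host effects, such as that of integrin α11 loss, can be detectable only in the fat pad.

Equivalence has to be shown site by site, so budget for six groups. Run a pilot with each strain randomized to flank or fourth fat pad, matched for sex and age, at 2.5 million cells in 100 µL PBS. Take the variance of log volume at each site around day 21, since ulceration and necrosis develop above roughly 500 mm³, and calculate group sizes from those variances and your margin. In the full study, test the strain-by-site interaction, with flank NOD versus C57BL/6 as your check on sensitivity. Permit pooling only at a site where the confidence intervals for the strain ratios fall inside the margin.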